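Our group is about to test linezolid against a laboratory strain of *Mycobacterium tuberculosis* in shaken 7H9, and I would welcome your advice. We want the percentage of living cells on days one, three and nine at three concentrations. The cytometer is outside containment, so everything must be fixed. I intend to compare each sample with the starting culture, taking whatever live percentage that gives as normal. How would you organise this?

Hold that starting culture to a standard. Young *M. tuberculosis* stained with calcein violet-AM and Sytox green, then fixed, reads about 90–95% calcein-only. That is established for chemostat-derived H37Rv in CMM Mod2, so use it provisionally in 7H9. Accepting much less risks building an assay fault into every comparison.

Incubate with both dyes for one hour at 37°C in the dark, using freshly dissolved calcein. Pellet, fix in HBSS with 4% formaldehyde for 30 minutes, and follow your validated inactivation rules. Take the calcein threshold from unstained cells, the live Sytox boundary from stained young cells, and the dead gate from stained heat-killed cells.

Add an untreated flask for each sampling day. Beyond about four days, ageing lowers the calcein-only fraction, mostly by making cells double-positive, and your design would credit that to linezolid. Plate as well, since treated cells can retain calcein without forming colonies.

Begin with young cells, killed cells and an equal mixture, expecting about 90%, almost none and about half live. Resolve any mismatch by examining gates, culture age, dye freshness and clumping, then start dosing.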